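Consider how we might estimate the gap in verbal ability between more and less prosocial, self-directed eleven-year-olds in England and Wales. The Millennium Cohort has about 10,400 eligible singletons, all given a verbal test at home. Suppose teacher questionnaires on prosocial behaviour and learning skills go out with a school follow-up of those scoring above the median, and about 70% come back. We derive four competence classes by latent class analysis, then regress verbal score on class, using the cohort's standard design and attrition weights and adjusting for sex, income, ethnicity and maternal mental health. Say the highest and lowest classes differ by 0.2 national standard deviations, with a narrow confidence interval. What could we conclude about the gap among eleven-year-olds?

The questionnaires go only to children scoring above the median, so we have selected our sample on the very outcome we are regressing. Having ratings for just part of the cohort, here roughly 3,600 children, need not bias a comparison much. It would matter if inclusion depended on verbal score even after allowing for class and covariates, and here it does so by design.

Suppose the least competent class really has lower verbal ability. We then discard most of its members and keep only its best performers, while retaining a broader share of the most competent class. Both observed means rise, but the lower one rises more, and the gap shrinks.

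The shrinkage is substantial. Cutting a normal distribution at its median leaves about 36% of its variance, and modest differences between group means shrink by roughly the same factor. Our 0.2 standard deviations could therefore correspond to a population gap of around 0.5 to 0.6. That is only a rough guide, because it assumes normal scores, similar spreads within classes, and that classes derived from the upper half would describe everyone.

The standard weights cannot repair this. They address the cohort's sampling and attrition, and no weight can restore children who had no chance of being rated. Adjusting for sex, income, ethnicity and maternal mental health leaves the cutoff in place, and the narrow interval only tells us that we have estimated the truncated gap precisely. The 30% of unreturned questionnaires might add bias, but the problem would remain with a perfect response.

We can conclude that the adjusted gap is about 0.2 among above-median scorers with ratings, and that the gap among all eleven-year-olds is probably considerably larger. To estimate it, we should collect ratings from a random sample of the lower half too, derive the classes again, and weight by the known selection probabilities.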